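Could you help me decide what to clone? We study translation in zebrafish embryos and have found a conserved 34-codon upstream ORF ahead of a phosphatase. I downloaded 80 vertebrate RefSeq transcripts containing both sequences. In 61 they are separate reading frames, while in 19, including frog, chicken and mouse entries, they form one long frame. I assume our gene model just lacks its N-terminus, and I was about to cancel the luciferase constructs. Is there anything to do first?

Hold off on cancelling. In plants, a real regulatory uORF can appear fused in roughly a quarter of transcripts, even across distant lineages, so your frog and mouse entries don't prove an annotation error.

Your fused fraction is 19 / 80, or about 0.24. Plant screens set aside values of 0.3 upward, but that empirical boundary may not transfer. Score established vertebrate peptide-dependent uORFs in the same RefSeq release and choose a cutoff that retains them all. If yours falls just beneath it, both explanations remain possible, and the constructs are worth making.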